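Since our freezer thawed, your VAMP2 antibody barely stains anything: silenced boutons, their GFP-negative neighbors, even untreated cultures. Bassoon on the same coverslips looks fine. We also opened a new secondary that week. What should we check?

Check the new secondary first because it is quickest to exclude, although a thaw-damaged VAMP2 primary is at least as plausible, especially if it stayed warm for days. Losing signal in untreated cultures points to the staining, and normal bassoon makes a general fixation or permeabilization problem unlikely. If the new secondary is the one detecting bassoon, it is already cleared, and the primary is your suspect.

Read the label for target species, isotype and fluorophore, and confirm the reconstitution and dilution. An anti-IgG2a secondary will barely detect an IgG1 primary, for example. Put an old, well-stained slide on the microscope too, to check that channel's settings.

Then stain untreated coverslips in one run, crossing the thawed primary and an aliquot stored elsewhere with the new secondary and a proven one. Use your usual primary dilution, secondaries at about 1:500, and a no-primary control. Failure that follows either reagent tells you which to replace. If you have no spare VAMP2 antibody, test the new secondary on a working primary of the same species and isotype. If all four combinations fail, make fresh fixative and buffers and try a different VAMP2 antibody.

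A weakened primary may tide you over if you spin out aggregates at about 12,000 g for five minutes and use it two to four times more concentrated overnight at 4 °C. For quantification, replace it, and store small aliquots as the supplier recommends, ideally split between two freezers.

Don't score VAMP2 loss from the affected batch. If you silence with tetanus toxin, weak staining in those boutons may be expected, but it only indicates cleavage when toxin-free cultures stain well in the same run. GFP-negative neighbors may stay blank even with good reagents, because the toxin can cleave VAMP2 at expression levels too low for the GFP to be seen. Confirm that they have intact VAMP2 before treating them as active controls, or use GFP-positive boutons in sister cultures given a reporter-only vector. Keep any remaining fixed coverslips in PBS with 0.02% azide at 4 °C, protected from light, and stain them alongside controls once the signal is back.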